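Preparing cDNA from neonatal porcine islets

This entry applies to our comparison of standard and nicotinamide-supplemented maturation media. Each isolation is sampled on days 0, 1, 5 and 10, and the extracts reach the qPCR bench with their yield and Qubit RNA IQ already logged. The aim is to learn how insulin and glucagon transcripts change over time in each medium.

People usually accept a high IQ, but badly degraded RNA that barely amplifies can earn one.

1. Treat days 0 and 1 as degraded until tested, because RNA integrity numbers (RIN) around 2 to 3 are expected.
2. Measure every extract's RIN by electrophoresis, which reveals fragmentation.
3. Compare only samples of similar integrity, preferably RIN 7 or above, because improving RNA can mimic rising expression. Drop or recollect failures.
4. Before substituting IQ, check it against RIN and reference-gene Ct across intact and ruined extracts, since evidence on its reliability is sparse.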